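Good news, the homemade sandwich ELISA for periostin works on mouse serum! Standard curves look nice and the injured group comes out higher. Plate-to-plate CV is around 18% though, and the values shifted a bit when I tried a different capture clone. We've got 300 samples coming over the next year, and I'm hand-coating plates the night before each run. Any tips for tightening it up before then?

That's a good start, and 10 to 15% between plates is a realistic target. I'd tackle coating and reagent consistency first.

- Pick one capture clone and buy a year's supply of both antibodies, standard and plates in single lots. A shift between clones is unsurprising, since they can recognize periostin isoforms and recombinant standard differently, so don't pool their results. If you want total periostin, check each antibody's mapped epitope or entire immunogen against the mouse isoforms before ordering, since an immunogen reaching into the spliced C-terminal region can yield a clone that misses some.
- Coat in batches at your current concentration, overnight at 4°C. Block, treat with a plate stabilizer, dry and store sealed with desiccant at 4°C. Compare stored and fresh plates before committing, and keep coating fresh with fixed timings if they lose signal.
- Freeze single-use standards and low, medium and high serum pools at -80°C. Run them in duplicate on every plate, and repeat plates where two pools miss their established means by over 20%.
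- Bring reagents to room temperature, and standardize washing and development time.
- Check that serial dilutions of injured and control sera agree within about 20% after correction, then choose a dilution that lands mid-curve.

To locate the remaining noise, run one pool across a whole plate. Scatter or edge patterns implicate coating, washing or temperature, while uniform plates that disagree between days suggest standard preparation.

Best of all, bank the sera and run them in a few large batches, with groups balanced across plates and each animal's samples together.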